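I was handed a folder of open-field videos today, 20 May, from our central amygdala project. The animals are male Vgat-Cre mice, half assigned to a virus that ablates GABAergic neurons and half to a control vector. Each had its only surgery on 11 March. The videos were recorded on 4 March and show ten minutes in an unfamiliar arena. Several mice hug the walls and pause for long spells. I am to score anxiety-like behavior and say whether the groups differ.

Do those pauses need special treatment? They would if the mice had been living without these neurons when filmed. Chronic loss of inhibitory cells in the central amygdala can produce epilepsy over a month or two, and a strange arena may set off an attack. Seizures and the sluggishness afterward can then pass for fear, and I would need EEG synchronized with the test video to tell them apart.

But these recordings were made a week before surgery. Every mouse had an intact amygdala, so the lesion cannot have caused anything in this folder. Ordinary scoring is right.

I will mask the group labels, define the center zone and immobility threshold once, and check the tracking against a few clips by eye. Then I will extract center time, center entries, distance and time immobile, keeping all the pauses. I will compare groups with the mouse as the unit and give differences with confidence intervals. Center avoidance, considered alongside overall movement, gets its usual reading as anxiety-like behavior, and any gap between groups is a baseline imbalance.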